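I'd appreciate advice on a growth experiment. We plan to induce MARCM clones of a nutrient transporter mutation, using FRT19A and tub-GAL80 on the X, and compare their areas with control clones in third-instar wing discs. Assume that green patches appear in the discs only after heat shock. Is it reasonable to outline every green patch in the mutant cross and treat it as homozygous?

It is. The place to distrust GFP is the larval central brain, where neuroblasts frequently turn off an intact tub-GAL80 and mimic recombinant clones. In wing discs that is rare, apart from an insertion at 82A1. Yours is on the X, and your patches depend on heat shock, so the existing stocks will serve.

Shock the mutant and control crosses at the same age, dissect after the same interval, and outline the patches blind to genotype. Score them by GFP and compare their areas as planned.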